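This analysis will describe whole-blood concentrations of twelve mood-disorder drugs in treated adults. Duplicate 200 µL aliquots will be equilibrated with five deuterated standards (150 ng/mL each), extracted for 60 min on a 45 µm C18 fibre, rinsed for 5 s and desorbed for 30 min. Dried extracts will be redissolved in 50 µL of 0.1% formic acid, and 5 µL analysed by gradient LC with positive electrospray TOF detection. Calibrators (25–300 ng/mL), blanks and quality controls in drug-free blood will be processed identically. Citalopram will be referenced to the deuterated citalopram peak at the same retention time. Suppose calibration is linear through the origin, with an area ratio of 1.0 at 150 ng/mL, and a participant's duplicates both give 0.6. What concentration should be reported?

Your calibration gives 0.6 × 150 = 90 ng/mL, provided the area ratio means the same in the participant's blood as in the calibrators.

The main thing that could upset this is co-extracted material, such as phospholipids, changing the electrospray response. That can vary between people and can alter raw peak areas considerably. However, citalopram and its deuterated standard elute together, so they meet the same interferents in the source. If both signals were halved, the ratio would still be 0.6. A meaningful bias would require one to be suppressed appreciably more than the other, which is unlikely without a retention difference. The fibre extraction and rinse also leave much of the blood matrix behind.

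Differences in haematocrit or protein binding could likewise change how much drug the fibre collects, since it samples the free fraction. But you equilibrate the standard with the blood first, so labelled and unlabelled citalopram distribute alike and are recovered in the same proportion. The ratio therefore tracks total concentration, and later losses in desorption, drying or redissolving cancel in the same way. Having only five standards for twelve drugs does not weaken this particular result, because citalopram has its own.

Report 90 ng/mL citalopram in whole blood, comfortably within your 25–300 ng/mL range. No correction is needed for recovery or for going from 200 µL to 50 µL, because the calibrators went through the same steps.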